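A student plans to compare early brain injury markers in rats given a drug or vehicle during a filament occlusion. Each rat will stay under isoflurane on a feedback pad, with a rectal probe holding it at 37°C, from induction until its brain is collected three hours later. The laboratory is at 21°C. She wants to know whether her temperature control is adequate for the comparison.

When does warming during surgery leave a gap?

It does so when rats wake in unwarmed cages at about 21°C, where they can cool by 2–3°C within about an hour. Such recovery calls for cages half over a 37°C mat for six hours and readings from waking.

Can that gap occur in her experiment?

It cannot, because her rats never wake and stay on the feedback pad until tissue collection.

What should she do?

The pad is enough, so she should record the probe readings as usual and proceed as planned.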